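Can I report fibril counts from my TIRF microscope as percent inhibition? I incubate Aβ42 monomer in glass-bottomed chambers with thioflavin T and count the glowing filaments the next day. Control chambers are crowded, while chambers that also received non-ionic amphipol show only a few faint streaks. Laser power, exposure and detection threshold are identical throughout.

Not yet, because your microscope counts only fibrils that the dye lights up. Monomer in amphipol can produce abundant, barely fluorescent fibrils, possibly because polymer blocks dye binding. Detergent-formed oligomers trapped in the same polymer stay fibril-free yet look similarly dark.

The evidence is narrow, so check your own mixture. Once controls have fibrils, take matched samples with and without amphipol for negative-stain electron microscopy, include polymer alone, and compare several fields. Abundant fibrils in the dark sample would invalidate your counts. Meanwhile, report only reduced fluorescence.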